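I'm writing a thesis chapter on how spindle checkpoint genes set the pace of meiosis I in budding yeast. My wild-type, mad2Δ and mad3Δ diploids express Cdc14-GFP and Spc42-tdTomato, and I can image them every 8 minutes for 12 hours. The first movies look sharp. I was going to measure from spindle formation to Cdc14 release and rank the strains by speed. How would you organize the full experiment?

Change your anaphase marker before collecting more. In mad2Δ, Cdc14 release frequently occurs before kinetochores split at metaphase I, whereas wild type and mad3Δ keep the usual order. Your ranking could therefore overstate how fast mad2Δ is.

Build all three strains with Rec8-GFP and Mtw1-tdTomato in place of the present tags. Call anaphase I at the first frame where most Rec8 drops abruptly and stays down, allowing for the pericentromeric fraction that survives until meiosis II. Calibrate against poleward separation in each genotype, then use a single rule.

Start the clock when dispersed kinetochores recluster, and note when they split. Report reclustering to splitting, splitting to Rec8 loss, and their sum. Expect both mutants to shorten the second interval and mad2Δ to lengthen the first, a delay you could miss by starting at spindle formation.

If you also image Cdc14 with kinetochores, log release as its own event and keep the cells where it comes first. Why that happens is unresolved, so avoid attributing effects found only in mad2Δ to loss of the checkpoint.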